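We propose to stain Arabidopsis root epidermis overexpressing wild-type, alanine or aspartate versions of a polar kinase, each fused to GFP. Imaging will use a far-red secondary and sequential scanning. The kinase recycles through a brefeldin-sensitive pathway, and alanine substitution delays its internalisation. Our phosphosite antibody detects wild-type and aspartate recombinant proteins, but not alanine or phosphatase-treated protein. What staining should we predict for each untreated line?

Review: Bleed-through from GFP is a natural concern, but sequential scanning with a far-red dye deals with it.

The prediction turns on how long each epitope lasts and where it spends that time. A removable mark acquired around the moment of leaving will scarcely label the population that stays behind. A permanent imitation of it will be present wherever its carrier goes.

Delayed internalisation of the alanine variant suggests that your phosphorylated kinase is probably a transient internal pool. The wild-type band doesn't contradict this, because recombinant kinases can be phosphorylated in bacteria. The untreated panel could therefore look backwards, and persuade you that the antibody is nonspecific.

State in advance that wild-type membranes may be unstained despite strong GFP, that the aspartate line may stain along with its tag because phosphatases cannot erase that epitope, and that alanine should lack tag-associated signal. Evidence for this pattern is limited to one antibody, so add a test. Expose wild type to 10 µM brefeldin A for 30 minutes, alongside the alanine line and a knockout also lacking relatives that share the epitope. Measure intensity and colocalisation separately for membrane and interior. Trapping should reveal internal, GFP-associated staining in wild type, with no comparable increase in either negative.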